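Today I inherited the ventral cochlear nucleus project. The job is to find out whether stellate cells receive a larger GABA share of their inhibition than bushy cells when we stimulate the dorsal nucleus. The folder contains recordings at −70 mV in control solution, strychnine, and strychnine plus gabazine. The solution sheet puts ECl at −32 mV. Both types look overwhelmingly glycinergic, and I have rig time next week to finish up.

What would make those percentages meaningful? The current ratio equals the conductance ratio times (V − E_GABA)/(V − E_gly), so I need equal reversals. Sharing chloride doesn't guarantee that. They can sit 10–15 mV apart, and up to roughly 30 mV below the value on the sheet. I could be understating GABA threefold in one type and only slightly in the other, erasing the difference I'm after. Reports are mixed, so my own zero crossings will have to settle it.

I therefore need both curves from every cell. I'll use caesium with QX-314, shuffle steps between −105 and +15 mV, and repeat in strychnine, ending with gabazine to check the block. After baseline subtraction, I'll average 4–20 ms after the shock. True voltage is the command minus the junction potential minus total current times uncompensated series resistance.

Subtracting the strychnine spline from the control spline gives me glycine. Then I'll compare g_GABA/(g_GABA + g_gly) between types, using slopes at −60 mV. The old files get labelled as current fractions at −70 mV.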